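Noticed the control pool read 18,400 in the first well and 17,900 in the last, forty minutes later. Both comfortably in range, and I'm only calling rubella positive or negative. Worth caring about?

No, that is a drop of about 2.7%, which is within ordinary well-to-well variation for an immunoassay. Replicate CVs of 5 to 10% are common, and two readings cannot distinguish a slight drift from noise. Provided your negative and cutoff controls passed, accept the plate and report the results.

Even if the drift were real, it could only change the call for a sample within a few percent of the cutoff, and that sample is already too close to classify confidently from one reading. Handle those under your usual equivocal rule, typically by repeating them in duplicate. If you have no such rule, set a retest zone from the precision of a control near the cutoff.

It would only become worth a look if:

- The last control is lower on nearly every plate and the gap is growing.
- The difference exceeds your established limit, or roughly 10 to 15% if you have not set one yet.
- A weak positive control changes its call depending on where it sits on the plate.

For future runs, a weak positive at each end tells you more than a strong pool, because it tests the region where your calls could actually change. There is no need to correct or repeat this run.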